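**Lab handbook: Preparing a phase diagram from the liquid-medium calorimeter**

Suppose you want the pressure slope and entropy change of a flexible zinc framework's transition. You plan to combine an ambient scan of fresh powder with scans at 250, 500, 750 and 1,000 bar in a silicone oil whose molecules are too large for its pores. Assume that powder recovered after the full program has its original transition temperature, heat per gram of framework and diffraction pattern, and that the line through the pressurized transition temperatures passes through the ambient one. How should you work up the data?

Treat these scans as measurements of one material. Separate treatment is needed when a pressure run changes the sample, as kilobar nitrogen does to ZIF-4(Zn), leaving it with a higher transition temperature and a much weaker signal. Choosing an oil that stays outside the pores would not by itself guarantee an unchanged sample. Here, however, the recovered powder matches the original, and the ambient point lies on the pressurized trend. Together, those facts justify combining the data.

1. **Subtract the appropriate baseline at each pressure.** The oil and cell contribute heat flow that does not belong to the transition.
2. **Locate every transition by the same rule.** Switching between onsets and peak maxima would introduce an offset that could be mistaken for a pressure effect. Keep heating and cooling separate for the same reason.
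3. **Integrate each peak and divide by the dry framework mass.** This gives the heat q without counting oil as sample.
4. **Calculate ΔS = q/T at each pressure.** Use that scan's transition temperature in kelvin, because the temperature changes along the phase boundary. State that the values are per total framework mass.
5. **Fit T = T₀ + b(p − p₀) to all five points.** Here p₀ is ambient pressure and b is dT/dp. Including the ambient point widens the pressure range and improves the precision of the slope.
6. **Report the fit uncertainty and inspect the residuals.** These tell readers how closely the line describes the measured range.
7. **File the original and recovered scans and patterns with the fit.** A later user can then see why the measurements were pooled.

For this framework, keep the fresh-powder scan as the ambient reference and draw the heating and cooling boundaries from atmospheric pressure to 1,000 bar.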